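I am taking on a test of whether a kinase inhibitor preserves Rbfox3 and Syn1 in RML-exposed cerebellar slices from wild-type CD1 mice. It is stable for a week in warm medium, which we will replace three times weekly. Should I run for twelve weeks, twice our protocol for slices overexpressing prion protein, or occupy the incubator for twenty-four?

Drug decay comes to mind first, but the medium is replaced well within the inhibitor's lifetime.

The shorter plan guesses a slow preparation's finishing time from a rapid one. Guess too early, and something still on its way is recorded as absent. Slow-growing Toxoplasma survivors are counted as killed by a drug when plates are scored before they can clear visible patches.

For me, the missing event would be degeneration in untreated slices. With nothing to rescue, the inhibitor would appear ineffective.

I will take twenty-four weeks, which sound cultures tolerate. Wild-type slices progress about as slowly as infected mice, with prions plateauing around day 77 and neuronal and synaptic loss undetectable until about day 140. Most replicates will go to days 140 and 168. If untreated infected slices still match mocks at the end, I will call the test inconclusive.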